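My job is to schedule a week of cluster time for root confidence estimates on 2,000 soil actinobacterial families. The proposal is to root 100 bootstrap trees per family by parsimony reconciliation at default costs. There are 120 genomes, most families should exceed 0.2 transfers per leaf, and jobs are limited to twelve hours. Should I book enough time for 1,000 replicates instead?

Every replicate would pass through one scoring rule, which includes a catch-all explanation. A catch-all probably makes wrong answers too affordable, and repeating a biased choice doesn't remove the bias.

Transfer is my catch-all. With this much of it, reconciliation favours roots near the tips, and reconstruction error makes its placement worse still. Tenfold replication would spend the week measuring support for misplaced roots more precisely.

I'll stay at 100 and reorder the work. First I'll root each family's best tree by minimal ancestor deviation, then reconcile once to count transfers. Families up to about 0.05 per leaf go into a reconciliation queue, with the transfer cost raised from 3 to 5, duplication at 2 and loss at 1. Tuning won't save the others, so their replicates get minimal ancestor deviation too. That means the bootstrap trees must be saved with branch lengths.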